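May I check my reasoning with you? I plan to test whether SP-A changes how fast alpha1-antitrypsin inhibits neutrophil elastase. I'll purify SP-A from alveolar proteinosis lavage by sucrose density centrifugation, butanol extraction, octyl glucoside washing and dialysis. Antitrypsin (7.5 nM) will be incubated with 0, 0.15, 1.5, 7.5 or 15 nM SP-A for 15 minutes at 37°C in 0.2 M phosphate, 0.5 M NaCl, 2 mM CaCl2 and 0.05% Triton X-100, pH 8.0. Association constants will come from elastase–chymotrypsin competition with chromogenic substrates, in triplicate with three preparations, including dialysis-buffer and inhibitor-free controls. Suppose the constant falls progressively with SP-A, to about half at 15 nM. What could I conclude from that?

You could reasonably conclude that SP-A slows antitrypsin's inhibition of elastase in a dose-dependent way, roughly halving the association constant measured by competition at 15 nM.

I did wonder about endotoxin, since SP-A binds it and it would rise with the dose. But to halve the rate, it would have to affect a large share of your nanomolar inhibitor or enzyme. Even counted as the full oligomer, 15 nM SP-A is only about 10 µg/mL. Allowing a generous 0.1 ng of endotoxin per µg after butanol and octyl glucoside, I get roughly 0.1 nM, some 75-fold below the antitrypsin. The Triton would also disperse it into micelles, and 0.5 M salt would weaken its electrostatic binding to elastase. So I can't see it producing this effect.

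Your dialysis-buffer controls cover carry-over from purification, the inhibitor-free wells cover direct effects on protease activity, and three preparations test reproducibility. With those behaving as expected, I'd report that SP-A reduces the rate about twofold under these conditions.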